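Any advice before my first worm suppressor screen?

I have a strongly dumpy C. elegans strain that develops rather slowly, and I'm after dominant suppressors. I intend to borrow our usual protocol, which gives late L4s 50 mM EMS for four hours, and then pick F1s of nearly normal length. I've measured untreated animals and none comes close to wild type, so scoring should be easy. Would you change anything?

I'd change the age of the parents to L2. Your protocol suits F2 screens, where every mutation you see has already passed through an F1 germline. You have no such guarantee. EMS adducts can sit through several replications before mispairing, so late dosing can give a long F1 that is apparently mosaic and has only dumpy offspring. Dosing early lets the mutation settle in while the parent's germ cells are still multiplying.

Because your strain is slow, don't trust wild-type timings. Feed a pilot batch of starved, synchronized L1s and note when pumping and movement pause. That marks the first molt, so dose your real batch after activity resumes.

You may be warned about jackpots, but clusters are usually just a few siblings. Use lots of plates, single several candidates from each positive one, and keep one line per plate that gives long F2.

Adults are clearly poor parents for this, while the L4 penalty is milder and less well established. Track what proportion of your fertile picks transmit, and go younger if it's low.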